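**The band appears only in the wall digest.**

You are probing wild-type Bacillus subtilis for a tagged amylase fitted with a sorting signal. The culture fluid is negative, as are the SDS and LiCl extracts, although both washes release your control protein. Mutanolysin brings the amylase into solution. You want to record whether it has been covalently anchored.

Repeat the fractionation with a sorting-motif mutant or a host lacking all sortases before recording it as anchored. Tightly bound or trapped proteins can stay out of the medium, survive both washes and emerge on digestion without any sortase acting.

Compare equal cell equivalents across every fraction. Increased release into the culture fluid or washes in the mutant supports anchoring, even when a wall band persists. If there is no difference, look for the peptidoglycan-linked peptide by mass spectrometry. Until you have such evidence, record only tight wall association.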